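Dear student,

A hasty reader would take higher cell density in a mounted retina to mean more cells. Yet dissection may simply have removed more of the thinly populated edge, raising the average while lowering the total.

Likewise, someone mixing the immune protein BAFF with its soluble receptor on ice might find no complex in the liquid after spinning. It has precipitated, for unknown reasons, and sits in the pellet. The mechanisms differ, but each preparation omits something distinctive.

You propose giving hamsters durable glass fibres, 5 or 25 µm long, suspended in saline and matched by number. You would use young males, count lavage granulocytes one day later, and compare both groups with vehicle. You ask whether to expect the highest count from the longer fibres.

Your measurement also keeps one fraction and leaves another, and totals fall wherever more stays behind. The washings are your supernatant, and the lung is your pellet. In mice, long mineral fibres can give counts low enough to reverse a ranking, possibly because congested tissue holds cells back. For hamsters and glass this is only a suspicion, but a middling count could conceal your worst inflammation.

Warming redissolves that protein pellet, but I know no equivalent for lungs, so inspect them directly. Reserve unlavaged animals in every group, fix their lungs at the same hour, and score all lobes blind. Rank on tissue and counts together, treating a modest count beside severe lesions as a probable underestimate.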